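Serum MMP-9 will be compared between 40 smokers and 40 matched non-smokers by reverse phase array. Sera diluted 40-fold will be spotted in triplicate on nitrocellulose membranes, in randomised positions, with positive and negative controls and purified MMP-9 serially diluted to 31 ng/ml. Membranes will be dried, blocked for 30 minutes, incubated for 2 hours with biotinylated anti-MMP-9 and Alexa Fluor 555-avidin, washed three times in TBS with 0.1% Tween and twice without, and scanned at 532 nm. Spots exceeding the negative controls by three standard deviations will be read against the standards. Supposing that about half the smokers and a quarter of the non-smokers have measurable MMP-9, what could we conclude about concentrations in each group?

The obvious reading is that smokers have more MMP-9, that the measurable spots give each group's concentration, and that the remaining donors have little or none. Detection in about 20 of 40 against 10 of 40 is modest evidence of a difference, with p roughly 0.02 to 0.04, although the final test should respect the matching.

What could undo this reading is a high detection limit. Nitrocellulose fluoresces and scatters light appreciably at 532 nm. Subtraction removes the average background but leaves its variation, which raises the three-standard-deviation cutoff and hides weak spots. That would be harmless if our spots were bright, but serum MMP-9 is typically a few hundred ng/ml, or roughly 5 to 25 ng/ml after dilution. Our lowest standard, 31 ng/ml, corresponds to 1,240 ng/ml in serum. Ordinary samples will therefore be faint, and an undetected one could contain a normal or even raised concentration.

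With positions randomised, background should affect both groups alike, so it would not create the excess of positive smokers. However, a small shift near the cutoff can move many donors across it, so twice as many positives does not mean twice the concentration. Averaging only the measurable spots would compare the top half of one group with the top quarter of the other, overestimating both and possibly hiding their difference.

We will report the proportion detected, give concentrations only for spots within the standard range, and record undetected samples as below the limit, never as zero. To quantify the groups, we will need to repeat with near-infrared detection and lower standards, or use a sandwich ELISA.

Only the direction of the result holds: smokers more often exceed this assay's threshold. Neither group's typical concentration, nor the size of the difference, can be established from these membranes.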